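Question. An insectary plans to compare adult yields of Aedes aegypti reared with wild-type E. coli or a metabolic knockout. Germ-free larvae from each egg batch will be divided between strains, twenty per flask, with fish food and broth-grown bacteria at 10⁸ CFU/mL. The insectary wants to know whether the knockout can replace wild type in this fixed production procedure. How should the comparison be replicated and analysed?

Model answer. Variation in egg quality is the obvious concern, but splitting each batch between strains prevents it from favouring either.

Both groups also receive abundant ready-made nourishment, and an alternative supply can conceal the loss of a function. Larvae digest a heavy inoculum, which probably explains why knockouts that impair development from 10³ CFU/mL can look normal at 10⁸. That misleads anyone inferring that a pathway is dispensable. This insectary, however, asks only about yield under its fixed procedure. Any compensation during the test will also operate in production.

Use 10⁸ CFU/mL as planned. Decide beforehand what loss of yield is tolerable, and use normal flask-to-flask variation to choose the number of flasks, spread over independent experiments. Fit a binomial mixed model with random effects for experiment and flask, and accept the knockout if the confidence interval excludes an intolerable loss.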